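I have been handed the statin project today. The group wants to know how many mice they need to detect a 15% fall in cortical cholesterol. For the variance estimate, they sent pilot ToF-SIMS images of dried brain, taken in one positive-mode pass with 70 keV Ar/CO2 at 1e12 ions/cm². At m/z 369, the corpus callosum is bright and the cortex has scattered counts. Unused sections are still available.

Cortex contains plenty of cholesterol, so my variance could largely reflect poor detection. Ar/CO2 is gentle, but counts also require ejection and ionisation. Harsher 40 keV C60 gives more here, although C60 nearly loses grey matter in some labs. I will start with water clusters on the unused sections and check against C60 at equal dose, averaging counts / (dose × area) over five areas each in cortex and callosum. Water's lead on films and in negative mode cannot settle this case. Once cortex shows clearly, I will re-estimate between-mouse variance and calculate numbers.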